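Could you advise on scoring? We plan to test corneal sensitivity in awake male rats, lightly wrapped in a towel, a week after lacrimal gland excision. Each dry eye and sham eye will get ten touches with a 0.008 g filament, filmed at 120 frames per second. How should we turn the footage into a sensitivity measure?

Each touch contains two events, pressing and letting go. When components respond differently, a number covering both can bury the change you want. That is possibly why squeezing strawberries in an instrument can reveal less about their genetics than rating skin and flesh individually.

Your components can actually pull hard enough against each other to reverse the answer. On limited evidence, dry eyes at one week blink less than sham during pressure but often on release, so pooling makes a reduced response resemble hypersensitivity.

Mark the frames where the tip lands and leaves. Your main score is the percentage of touches with closure starting between them, including blinks that dislodge the filament. Log release blinks separately, trying half a second as the window in blinded pilots, and report release-only and combined percentages alongside it.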